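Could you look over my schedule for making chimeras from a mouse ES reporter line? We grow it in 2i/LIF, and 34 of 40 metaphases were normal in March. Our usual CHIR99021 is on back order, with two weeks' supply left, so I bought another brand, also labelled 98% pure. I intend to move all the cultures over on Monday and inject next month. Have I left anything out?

Freeze your reporter stock before Monday, and save the old inhibitor for a control. In rat ES cells, changing brands can double aneuploidy or worse within about three passages, despite matching labels and healthy colonies. That evidence is limited and may not extend to mice, but aneuploidy reduces germline transmission, so I would check directly.

Split one March vial into old-brand and new-brand medium, keeping everything else identical. Passage both at least three times, roughly every 48 hours. Then have a colleague score about 55 G-banded spreads from each without knowing which is which. That gives around 80% power for a 25-point fall.

Call the old and new euploid fractions a and b. Your loss is a − b, with a 95% margin of 1.96 × √[a(1 − a)/55 + b(1 − b)/55], substituting your actual counts.

Decide beforehand what loss is unacceptable. Move over only if the interval excludes it and b satisfies your injection facility. Count more spreads if you cannot tell. If the brand fails, wait for your usual one and thaw unexposed cells. Karyotype again before injecting, noting supplier and lot.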